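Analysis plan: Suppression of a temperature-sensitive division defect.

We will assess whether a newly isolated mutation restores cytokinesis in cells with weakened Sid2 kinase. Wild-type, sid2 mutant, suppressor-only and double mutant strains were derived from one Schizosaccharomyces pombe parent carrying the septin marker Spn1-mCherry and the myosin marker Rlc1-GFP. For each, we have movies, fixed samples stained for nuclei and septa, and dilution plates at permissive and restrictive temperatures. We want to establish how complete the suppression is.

The analysis will use the four existing genotypes. An additional background comparison is warranted in W303 budding yeast, where BUD4 is often repaired to visualize split septin rings and the repair can alter whether a suppressor restores division. These are fission yeast from a single marked parent. They have neither the W303 frameshift nor a separate corrected imaging stock, so the standard comparison is appropriate.

We will first verify that the sid2 mutant fails at the restrictive temperature and check whether the suppressor has a phenotype alone. From movies, we will measure the fraction of rings that finish constricting, the time they take and the behavior of septins. From fixed samples, we will count nuclei and septa per cell. Plates will provide the measure of sustained growth.

The primary contrast is the double mutant against the sid2 mutant, with independent cultures as replicates and wild type as the reference. We will interpret the assays together, calling suppression complete if division and growth both reach the wild-type range, and otherwise naming the defects that remain.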